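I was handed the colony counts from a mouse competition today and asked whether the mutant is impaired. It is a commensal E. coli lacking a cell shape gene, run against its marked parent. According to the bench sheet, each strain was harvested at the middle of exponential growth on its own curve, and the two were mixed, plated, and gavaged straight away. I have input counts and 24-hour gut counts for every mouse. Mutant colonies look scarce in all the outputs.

Normally I would divide output ratio by input ratio and take that as the defect, which can understate things badly when a shape mutant is dosed from an overnight culture. Such cells may have regained a normal form in stationary phase and may get past bile before growing again. In that case I would want an exponential inoculum too before believing a mild result.

These cells, though, were already growing exponentially when they went in, and each strain was timed separately. There was no resting state to hide behind, so the ordinary calculation answers the question I was asked.

For each mouse, I'll take mutant over parent in the gut and divide by mutant over parent on the input plates. Those plates give me viable counts, so any effect of shape on optical density doesn't enter into it. Then I'll average the logs, compute a confidence interval, and convert back to a geometric mean. If the interval sits below one, I'll report that the mutant is impaired at 24 hours with exponential-phase inocula. I don't need to request more mice.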